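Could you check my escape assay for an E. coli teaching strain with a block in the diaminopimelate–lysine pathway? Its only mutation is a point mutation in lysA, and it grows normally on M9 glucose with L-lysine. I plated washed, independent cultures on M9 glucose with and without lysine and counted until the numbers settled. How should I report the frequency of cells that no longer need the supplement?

Your existing plates will do. Ordinary agar can undercount escape when a strain lacks a wall precursor, probably because weak-walled escapees burst, and that calls for parallel sucrose and magnesium plates. However, LysA converts diaminopimelate to lysine. Your mutant still makes the diaminopimelate for its wall and lacks only an amino acid for protein synthesis.

Restreak candidates on lysine-free M9, divide confirmed escapees by viable cells plated, and report the frequency with a confidence interval across cultures. Where none appear, give three divided by cells plated as the 95% upper bound.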